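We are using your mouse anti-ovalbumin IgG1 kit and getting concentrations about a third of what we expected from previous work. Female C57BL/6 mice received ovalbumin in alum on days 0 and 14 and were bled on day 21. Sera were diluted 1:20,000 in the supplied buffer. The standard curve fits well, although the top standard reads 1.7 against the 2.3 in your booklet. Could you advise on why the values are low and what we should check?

My best bet is that the expected values aren't directly comparable. Anti-ovalbumin kits use different calibrator antibodies, and threefold differences between methods or mouse cohorts are common, especially if the earlier work used BALB/c. A top standard of 1.7 wouldn't itself explain this, because weaker development affects standards and samples alike.

Run a few retained sera from the earlier work beside the new ones, with freshly prepared standard. If the old sera also read low, the difference is in the assay, so check the standard's reconstitution volume and use a shared serum pool to bridge studies. If they match their earlier values, these mice responded less, so review ovalbumin dose and alum mixing.

On that plate, include 1:5,000, 1:20,000 and 1:80,000 dilutions, made stepwise. Corrected values rising with dilution suggest saturation or interference, so use dilutions that agree.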